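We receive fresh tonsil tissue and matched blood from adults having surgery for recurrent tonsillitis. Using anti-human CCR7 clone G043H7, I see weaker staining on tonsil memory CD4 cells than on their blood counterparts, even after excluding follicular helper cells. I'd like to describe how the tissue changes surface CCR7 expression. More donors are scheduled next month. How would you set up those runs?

Start by asking whether your antibody sees occupied receptor. Tonsil cells probably encounter more CCL19 than blood cells do. In mice, that ligand can conceal surface CCR7 from clone 4B12, imitating downregulation. Even those findings vary by laboratory, and your clone needs its own check.

Incubate blood cells with and without human CCL19 on ice, then stain cold. If ligand leaves binding unchanged, you can skip stripping.

If staining drops, try ice-cold 0.2 M acetic acid plus 0.5 M NaCl for 15–60 seconds, followed immediately by excess cold buffered medium and two washes. Adopt the shortest treatment that rescues loaded cells without compromising survival, subset markers or CCR7 on unloaded cells.

For each donor, prepare acid-treated and mock-treated portions of both tonsil and blood, then stain all four identically. Using background-subtracted medians from matched subsets, take 1 − mock/acid as an approximate masked fraction.

Tonsil staining that rises to the washed blood level supports occupancy. Falling blood staining warns of damage. Follow up any residual difference with permeabilized staining and mRNA.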